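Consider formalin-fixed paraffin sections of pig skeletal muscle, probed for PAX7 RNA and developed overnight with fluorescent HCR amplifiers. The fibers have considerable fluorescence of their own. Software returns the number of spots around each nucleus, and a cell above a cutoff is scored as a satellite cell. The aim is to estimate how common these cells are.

Observed spots equal detected true spots plus nonspecific amplification plus autofluorescent specks. Detecting true spots requires bright polymers, which favors long incubation. Nonspecific amplification probably comes from excess hairpins, which favors lower concentration. Cutting time sacrifices brightness, so try cutting each hairpin from 60 to 6 nM while retaining 12 to 16 hours.

Evidence for the gain is thin, so estimate the nonspecific term yourself as no-probe counts minus no-hairpin counts at 6, 20 and 60 nM. Classify cells using the lowest concentration that preserves known positives.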